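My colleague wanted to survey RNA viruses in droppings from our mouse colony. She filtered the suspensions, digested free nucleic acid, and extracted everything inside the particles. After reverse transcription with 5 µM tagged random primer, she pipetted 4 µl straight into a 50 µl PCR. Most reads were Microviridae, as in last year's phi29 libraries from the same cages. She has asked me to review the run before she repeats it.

Most people would first replace the reagents and start again, assuming that old phi29 product had contaminated an RNA protocol. Her blanks deserve a look, but a perfectly clean repeat could give the same answer.

Her digestion spared DNA inside capsids, and tagged reverse transcription followed directly by PCR can recover single-stranded DNA viruses without any second-strand reaction. The likely, though unconfirmed, route is that reverse transcriptase copies the DNA and residual primer tags the other end. Multiplying primer concentration by the fraction of the PCR volume transferred gives up to 5 µM × 4/50 = 0.4 µM, enough to prime. Microviridae can thus be as prominent as with phi29, and neither run establishes their real abundance.

This expectation comes from human stool and is not borne out in every lab, so she should test it. I recommend splitting a few extracts, treating one half with DNase, repurifying both, and amplifying them alongside a blank. Microviridae should fall in the treated halves. She should also include RNA virus references when mapping before concluding that those viruses are scarce.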